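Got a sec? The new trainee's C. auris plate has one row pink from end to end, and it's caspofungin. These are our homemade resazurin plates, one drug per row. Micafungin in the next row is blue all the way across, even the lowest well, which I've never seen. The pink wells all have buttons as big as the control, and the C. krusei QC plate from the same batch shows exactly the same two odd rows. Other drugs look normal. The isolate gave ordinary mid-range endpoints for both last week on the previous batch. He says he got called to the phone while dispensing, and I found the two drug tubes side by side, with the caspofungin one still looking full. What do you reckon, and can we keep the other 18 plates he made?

I reckon the caspofungin row got no drug and the micafungin row got extra, most likely because he went back to the wrong tube or row after the call. The full tube fits, and the same pattern on the QC plate points to the batch rather than the isolate. Paradoxical growth would normally leave some wells with smaller buttons than the control, even if they all turned pink.

The all-blue row is less certain. A simple double dose would shift the endpoint by only one dilution, so he may have added concentrated stock, skipped the dilution series or missed inoculating that row, though that last would have to have happened on both plates. Check the volumes left in both tubes, compare well volumes on an unused plate, and have him talk you through it.

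I'd bin the 18. Both plates tested are wrong, and you can't tell where the error started or stopped. At most, label them for training only. Void this run, including the normal-looking drugs, and check whether any other results came from that batch.

Remake them from fresh drug aliquots, pass C. krusei ATCC 6258 and C. parapsilosis ATCC 22019, then repeat the isolate. If either row still misbehaves, make new stock from powder. Next time, have him keep just one drug tube in the working rack, tick off each row as he finishes, and let the phone ring.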